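Repeating a flash in darkness is meant to tell a retinal physiologist whether a long recording is holding steady. In certain primate cells, however, intervening light probably weakens a circuit that suppresses faint responses. Later readings can run high and conceal deterioration. Restoring the original conditions does not necessarily restore the original tissue.

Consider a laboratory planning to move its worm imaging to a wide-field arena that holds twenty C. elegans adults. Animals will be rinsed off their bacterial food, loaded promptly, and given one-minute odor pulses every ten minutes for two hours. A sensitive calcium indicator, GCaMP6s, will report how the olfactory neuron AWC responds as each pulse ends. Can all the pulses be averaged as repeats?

Averaging assumes that identical stimuli meet an unchanged subject, yet each trial has a different history behind it. The pulses resemble the repeated flashes, and lengthening hunger replaces accumulated light exposure, although no common mechanism is implied. With the older indicator GCaMP3, adults straight from food can show no clear removal response, while starved adults respond. If that carries over, the average would blend silent early trials with active later ones, and the trend might be mistaken for learning.

The feeding effect is unexplained, varies between laboratories, and may look different with a better sensor, so it needs a direct check. Give separate groups of at least ten worms their first pulse after 0, 15, 30, 60 or 120 minutes off food, with odor-free recordings at matching times. If fasting enables the response, it should emerge in the later groups without any previous pulses. Hold future animals on food-free plates until that point, and pool only trials from a stable window, matched across groups for time since feeding.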